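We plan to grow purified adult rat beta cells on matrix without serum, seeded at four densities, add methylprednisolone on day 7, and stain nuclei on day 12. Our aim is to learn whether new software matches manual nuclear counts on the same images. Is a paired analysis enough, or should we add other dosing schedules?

Best answer: A long wait before a stimulus catches my eye, because cells can change while they are held. Yours may lose their proliferative response to glucocorticoids by day 6 despite staying viable. Anyone testing the steroid should therefore start by day 3 and treat through to the endpoint, since a late negative is inconclusive.

To mislead you, though, that loss would have to affect one side of your comparison differently. Both methods count identical images, so any missing growth is missing from both, and your seeding densities supply a range of counts.

Keep your schedule. Count each image blind, plot the software-minus-manual difference against the mean, and report bias and limits of agreement.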